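Dear student,

Stain neighbouring slices of a bird's tissue for malaria parasites, and two species-specific probes together may mark fewer than one genus-wide probe does. Folded RNA may be hiding their targets. Without that total, you would never notice the loss, and would overrate the better-detected species.

Likewise, when transposon insertions in plants are located by PCR, some junctions scarcely appear despite deep sequencing, probably because local sequence hampers amplification or alignment. Insisting on a typical read count throws out real insertions. Both methods have blind spots that extra effort along the same route leaves in place.

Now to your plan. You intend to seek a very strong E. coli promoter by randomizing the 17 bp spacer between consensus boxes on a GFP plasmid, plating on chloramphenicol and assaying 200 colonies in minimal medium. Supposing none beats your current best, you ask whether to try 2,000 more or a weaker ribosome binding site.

Either way, you would examine only what one selective step delivers. Your unstained parasites are variants that never become colonies, probably including those you want, so you might wrongly decide that nothing stronger exists. A faint junction can be rescued by relaxing a threshold, but no screen retrieves a dead clone.

Such near-optimal libraries can lose most variants, and weakening translation need not help. The survivors stop at a false ceiling and favour motifs that reduce transcription. So first get your own equivalent of the genus count. Assemble 15 bp spacer and promoterless libraries beside yours, in replicate, with matched DNA and cells. Compare yields and sequence several dozen clones each, watching for extended −10 motifs well above the chance rate of about 6%. If you find selection, try repressing transcription until measurement, and trust that untested remedy only when yield and composition approach the controls.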